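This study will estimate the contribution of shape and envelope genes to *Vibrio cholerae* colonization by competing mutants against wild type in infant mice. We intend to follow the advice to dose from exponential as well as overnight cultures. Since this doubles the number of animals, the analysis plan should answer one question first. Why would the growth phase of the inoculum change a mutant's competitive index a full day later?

**Rationale.** Inoculum phase does change the result in this model. The ΔibaG mutant colonizes almost normally from stationary phase and about 50-fold worse than wild type from exponential phase. While growing, it has less peptidoglycan and is more sensitive to bile than wild type. The cause of the colonization gap is unsettled. Fragile growing cells may die soon after arrival, or general stationary-phase resistance may shelter a metabolically impaired mutant, with shape merely a correlate. Testing both phases exposes the defect either way.

**Groups.** LB cultures will be harvested at an OD600 of 0.2 to 0.3 and diluted 1:100, or grown overnight and diluted 1:1,000. Separate groups will receive 50 μl of each phase's 1:1 mixture.

**Analysis.** Each animal's index will be the mutant-to-wild-type ratio in its small intestine at 24 hours, divided by its measured input ratio. We will present geometric means by phase and compare them with a Mann-Whitney U test.

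**Decision rule.** We will report a clearly lower exponential-phase index as a masked defect, and require indices near 1 in both phases to classify a gene as minor.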